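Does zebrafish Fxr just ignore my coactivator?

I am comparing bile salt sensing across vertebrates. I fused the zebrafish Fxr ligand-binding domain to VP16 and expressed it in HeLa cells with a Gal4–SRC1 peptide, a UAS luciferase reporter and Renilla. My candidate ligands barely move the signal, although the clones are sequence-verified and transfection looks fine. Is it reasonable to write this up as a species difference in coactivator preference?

Not until you have tried supplying RXR. It is easy to leave out, since Gal4 brings the complex to the promoter. Yet with mammalian FXR in HeLa cells, that omission can hide SRC1 recruitment by real agonists such as chenodeoxycholic acid, and PGC-1α recruitment even by potent ones. The cells may have too little RXR for the overexpressed receptor, though that is unproven.

I cannot promise the fish protein behaves likewise, so test it. In 96-well format, use 50 ng reporter, 5 ng of each fusion and 1 ng Renilla. Add unfused RXRα at zero and several doses around 5 ng, equalizing DNA with empty vector. The next day, apply vehicle or strong and weak agonists appropriate to your species, and read 24 hours later.

Express firefly/Renilla relative to each mix's own vehicle wells, and watch for shifted baselines. Keep the lowest dose that works reproducibly. The response should disappear when empty VP16 replaces Fxr with RXR still present.

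Try a second coactivator before claiming a preference. If conjugated bile salts alone stay silent, they may need a transporter.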